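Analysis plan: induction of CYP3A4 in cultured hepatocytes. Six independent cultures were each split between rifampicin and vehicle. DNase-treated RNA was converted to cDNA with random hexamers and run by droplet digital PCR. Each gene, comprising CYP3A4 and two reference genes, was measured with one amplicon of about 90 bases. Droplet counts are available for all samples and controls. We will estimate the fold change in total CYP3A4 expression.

We will use standard Poisson quantification. Reverse transcription can make intact RNA look fragmented when several regions of one molecule must appear in the same droplet. Such assays vary between labs and need checking on RNA of known integrity. Here each gene has one amplicon, so nothing depends on distant regions staying connected, and the hexamer-primed cDNA is suitable.

Copies per droplet will be calculated as −ln(1 − p), where p is the positive fraction. After checking negative controls, we will normalize to the references' geometric mean and report the paired fold change with its confidence interval.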